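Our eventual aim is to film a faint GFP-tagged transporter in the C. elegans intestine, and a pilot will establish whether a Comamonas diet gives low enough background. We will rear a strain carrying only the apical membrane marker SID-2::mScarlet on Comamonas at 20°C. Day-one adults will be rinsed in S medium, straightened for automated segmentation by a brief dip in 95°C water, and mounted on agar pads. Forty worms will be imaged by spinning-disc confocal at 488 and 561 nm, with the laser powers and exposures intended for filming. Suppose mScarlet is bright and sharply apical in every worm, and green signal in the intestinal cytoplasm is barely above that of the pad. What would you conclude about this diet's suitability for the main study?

The pilot worms carry no GFP, so their green signal measures background, as intended. In a living intestine, much of that background comes from gut granules, which are membrane-bound compartments holding fluorescent material, with further contributions from flavins and food. The question is whether that material is still there when the camera looks.

Rearing at 20°C and choosing day-one adults are reasonable, provided filming uses the same conditions. Rinsing in S medium removes external bacteria and should leave the intestinal cells intact.

Then the worms enter water at 95°C. An animal that thin heats through almost immediately. It dies, its proteins denature, and its membranes are likely to leak. Fluorescent compounds could escape from granules, spread through the body, wash into the water or pad, or change their brightness as their chemical surroundings change. Heating could also create fluorescence, so we cannot calculate the living value from the heated one. A dim intestine could mean either that Comamonas produces little background or that the preparation removed it.

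Does the bright, apical mScarlet reassure us? It shows that the intestine is in focus and that the red channel works. However, it is a sturdy fluorescent protein attached to a membrane protein, and could remain in place while small soluble molecules disappear. Its survival says little about theirs.

At the microscope, inadequate exposure is not a persuasive explanation, because these are the settings intended for filming. Forty animals also make an unlucky sample improbable, although all forty share the same heat treatment, so their agreement cannot remove that bias.

I would conclude that the diet's suitability is still unknown. Repeat the pilot with live, unheated Comamonas-fed adults, immobilised and mounted exactly as for filming, and measure green background near the apical marker and across the cytoplasm at the same settings, tracing the gut by hand if necessary. I am confident that the present result cannot justify adopting the diet, although loss of fluorescence during heating remains a plausible risk that has not been demonstrated.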